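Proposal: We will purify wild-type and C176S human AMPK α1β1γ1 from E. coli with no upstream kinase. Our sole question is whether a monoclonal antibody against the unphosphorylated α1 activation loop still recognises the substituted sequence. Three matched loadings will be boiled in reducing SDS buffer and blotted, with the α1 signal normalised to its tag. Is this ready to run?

Review: A single change is being used to explain any difference, which is risky when residues serve several functions. Replacing every aromatic in TDP43's disordered segments blocks droplets but separately harms splicing, making droplets seem necessary for it.

C176S likewise has a second effect. The enzyme stays activatable but loses the roughly 60% β1-Ser108 autophosphorylation of bacterial wild-type, which should weaken its response to drugs such as A-769662.

To mislead you, however, that difference must reach the readout. The phosphate stabilises a pocket in the folded complex, and your gel unfolds the complex and separates β1 from α1. Neither preparation carries phosphate on Thr172 in the loop itself. Your samples may well differ at Ser108 without affecting the answer, so run the three loadings as proposed and compare the normalised α1 signals.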